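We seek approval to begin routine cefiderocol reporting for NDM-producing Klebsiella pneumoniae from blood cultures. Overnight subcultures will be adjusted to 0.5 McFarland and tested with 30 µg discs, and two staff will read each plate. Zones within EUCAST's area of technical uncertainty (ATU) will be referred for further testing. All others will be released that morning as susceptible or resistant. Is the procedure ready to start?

Review: The procedure sends doubtful readings for a second opinion and treats both flanks as secure. That works if errors are small and scattered. If the test materials push readings consistently one way, a population near the boundary can overshoot the doubtful range, and the wrong answers then look like confident ones. A second reader will simply agree with them.

For cefiderocol in NDM producers, the unsafe flank is the resistant one. The explanation probably involves MICs close to the breakpoint, disc manufacture, and agar composition acting on iron-dependent uptake. With some disc and agar combinations, expect most isolates below the ATU to be susceptible by microdilution. You would be steering physicians away from a drug that a bacteraemic patient may need.

Please change the release rule before starting. A zone below the ATU needs confirmation just as one within it does. Release only susceptible zones outside the ATU, and mark everything else as pending. Test those isolates the same day in iron-depleted, cation-adjusted Mueller-Hinton broth at 5 × 10⁵ CFU/mL, for 18 ± 2 hours in air at 35 ± 1°C. Read the first well with a button under 1 mm or only faint haze, and report resistance only above 2 mg/L, subject to your current table.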